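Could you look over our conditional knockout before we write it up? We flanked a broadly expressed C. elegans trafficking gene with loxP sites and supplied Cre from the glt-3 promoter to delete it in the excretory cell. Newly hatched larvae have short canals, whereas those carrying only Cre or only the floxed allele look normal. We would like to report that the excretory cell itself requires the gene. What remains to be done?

First find out where Cre acts in the embryo. Although glt-3 and pgp-12 are described as excretory promoters, their reporters also appear in other embryonic tissues. Canal outgrowth begins before hatching, so deletion elsewhere could cause your phenotype. The extra expression has only been described qualitatively, so test your own construct.

1. Cross in a ubiquitously driven recombination reporter and image whole embryos through hatching.
2. If other cells recombine, switch to the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from the threefold stage, so it may miss lumen initiation.
3. Use that fragment to express ZIF-1 in animals whose endogenous protein carries a ZF1 degron. Confirm that the protein disappears from the excretory cell and remains in its neighbors.
4. Score hatching and canals in driver-only and tag-only controls. Endogenous ZIF-1 destroys tagged proteins in early somatic cells, so use zif-1(gk117) if yours is needed then.

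Meanwhile, describe the knockout as consistent with an excretory cell requirement, with other embryonic tissues not excluded.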